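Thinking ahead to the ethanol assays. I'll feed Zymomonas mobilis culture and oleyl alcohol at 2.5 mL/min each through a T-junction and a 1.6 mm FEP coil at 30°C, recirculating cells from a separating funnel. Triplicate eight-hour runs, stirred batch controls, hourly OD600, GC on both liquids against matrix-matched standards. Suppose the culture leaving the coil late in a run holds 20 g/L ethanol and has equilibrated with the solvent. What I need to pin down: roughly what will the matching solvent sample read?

The detail that sets the reading is ethanol's low distribution coefficient in oleyl alcohol. The solvent is gentle on cells and barely dissolves in water, but it has only one hydroxyl group on an eighteen-carbon chain, so ethanol still prefers the aqueous phase. Near 30°C, the solvent concentration at equilibrium is roughly 0.2 to 0.3 times the aqueous concentration, with both expressed per litre.

The 20 g/L is what remains in the culture after equilibration, so there is no further depletion to calculate. Multiplying directly gives roughly 4 to 6 g/L in the solvent. The equal flow rates determine how the total is divided: about one fifth of the ethanol leaving the coil travels in the oleyl alcohol, or roughly 12 mg/min against 50 mg/min in the culture.

Could fermentation itself upset that ratio? Zymomonas makes about one mole of CO2 per mole of ethanol, so bubbles may disturb the slugs and shorten contact time. That would matter if the phases failed to equilibrate, but here they have. The gas carries off little ethanol at 30°C, and any loss in the coil is already reflected in the outlet value. Ordinary medium salts and residual sugar should shift the coefficient only modestly, and the matrix-matched standards cover the difference in GC response between the liquids.

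The matching solvent sample should read about 5 g/L ethanol, with roughly 4 to 6 g/L a reasonable expectation. Oleyl alcohol standards spanning 0.5 to 10 g/L will bracket it comfortably.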